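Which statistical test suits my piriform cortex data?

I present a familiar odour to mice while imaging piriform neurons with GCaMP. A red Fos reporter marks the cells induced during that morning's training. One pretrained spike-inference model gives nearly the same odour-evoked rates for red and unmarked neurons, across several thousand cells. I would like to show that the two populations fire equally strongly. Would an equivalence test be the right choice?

An equivalence test would only show that the model's outputs agree. To claim equal firing, you also need to know that a spike produces the same signal in both populations.

That assumption can fail. In hippocampal slices, Fos-induced CA1 pyramidal cells have smaller transients per action potential than non-induced cells, with little difference in kinetics or intrinsic electrophysiology. There, one shared model probably undercounts induced cells, and matching outputs suggest higher firing or a changed pattern. The evidence is modest even for CA1, so do not assume the same direction for piriform cortex, your reporter or your indicator.

Check by imaging neighbouring red and unmarked neurons while triggering known spike numbers, bursts included, in current clamp. Take g as the red-to-unmarked ratio of integrated ΔF/F per spike. For reasonably linear responses, the firing ratio equals the red-to-unmarked ratio of integrated ΔF/F per second divided by g. Also compare your model's spike recovery on those traces after adding realistic noise.

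Then test equivalence on the corrected ratio, including uncertainty in g across mice. Until then, claim only that inferred rates were similar.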